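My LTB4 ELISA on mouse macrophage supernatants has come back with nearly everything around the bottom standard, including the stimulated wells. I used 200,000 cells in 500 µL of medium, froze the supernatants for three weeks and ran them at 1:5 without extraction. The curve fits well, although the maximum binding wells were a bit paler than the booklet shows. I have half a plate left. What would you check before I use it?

Most likely there was little LTB4 to begin with, and the 1:5 dilution took it below range. Cultured mouse macrophages are modest producers, and 200,000 cells in 500 µL is a dilute preparation. I'd check these in order:

1. Was the stimulus suitable? LPS or cytokines alone release very little LTB4, because 5-lipoxygenase needs a calcium signal. If that is what you used, make fresh samples. RAW 264.7 cells are poor producers even with the right trigger.

2. Are the samples simply too dilute? If you used ionophore or zymosan, rerun them neat, with standards in the same medium. A bottom standard of 4 pg/mL, for example, corresponds to 20 pg/mL before your dilution.

3. Was LTB4 lost? Three weeks at −80°C is fine, but storage at −20°C or repeated thawing is less safe. Cells can also metabolise it during long incubations.

4. Is the assay sensitive enough? Slightly pale maximum binding wells with a good curve usually just mean short or cool development. Confirm that their absorbance meets the kit's minimum and that the 50% binding point is near the booklet's. As this is a competitive assay, your samples should be nearly as dark as those wells. If they are very pale, they are reading high and the analysis needs correcting.

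For fresh samples, put one million cells in 250 to 500 µL of warm HBSS with calcium and magnesium, and add 2.5 µM A23187 for 15 minutes at 37°C. Chill, spin and assay promptly. Include vehicle and a 1 µM MK-886 pretreatment to show that the signal is real.

Use just three or four strips first, for a curve with its controls, two old samples neat, one spiked with a midrange standard, and the fresh samples. Poor spike recovery means interference, so extract on C18. Good recovery with low readings means too little LTB4, so concentrate the samples or switch to resident peritoneal macrophages. If your cells are marrow-derived, 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours may also give more than ionophore. This varies between labs, so compare the two, with a cell-free blank. Ionophore-stimulated marrow neutrophils make a dependable positive control.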